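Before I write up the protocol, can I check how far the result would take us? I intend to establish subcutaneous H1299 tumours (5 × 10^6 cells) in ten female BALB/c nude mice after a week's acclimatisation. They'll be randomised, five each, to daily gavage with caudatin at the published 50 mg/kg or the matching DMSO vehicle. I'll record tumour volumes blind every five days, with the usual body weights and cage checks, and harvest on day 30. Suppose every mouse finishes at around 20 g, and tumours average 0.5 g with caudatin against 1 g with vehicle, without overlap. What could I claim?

You could claim that oral caudatin at 50 mg/kg daily roughly halved day-30 H1299 tumour mass in this model, without overt toxicity. With five per group, complete separation gives a two-sided rank-test p of about 0.008, and randomisation and blinded measurements make that credible.

Could a month of dosing simply make the mice too ill to support their tumours? Illness severe enough to halve tumour mass should show up as weight loss or poor condition, yet both groups finish at a normal 20 g, and the tumours differ by only half a gram. Mild liver changes could go unnoticed, but wouldn't plausibly explain that effect. I'd report it as antitumour activity.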